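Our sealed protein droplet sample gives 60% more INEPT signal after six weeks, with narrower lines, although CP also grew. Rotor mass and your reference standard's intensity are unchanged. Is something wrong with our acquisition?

Your acquisition is probably fine, and my best bet is real ageing, with the remaining liquid protein tumbling faster while solid accumulates. The steady reference argues against instrument drift, and the steady mass rules out appreciable drying. Not all condensates age this way, and cleavage can look the same, so check before claiming it.

There are three explanations worth considering, in this order.

- Intact protein may have separated into rigid material and a more fluid phase. The solid increases CP, while faster motion in the liquid lengthens T2, so lines narrow and more signal survives the INEPT delays. The gain therefore need not mean more liquid protein.
- A trace protease may have come through the purification. Proteolysis releases mobile fragments with sharp, strong INEPT signals, while the remaining protein can aggregate and increase CP. Look for new sharp peaks from chain ends, including carboxylate signals around 180 ppm in a direct carbon spectrum. Add a further purification step and a protease inhibitor cocktail, with about 1 mM EDTA if the sample tolerates it.
- Microbes may be digesting the sample, which a sealed rotor does not prevent. Free amino acids, acetate or lactate signals, a pH change or a smell on opening would suggest this. Use sterile filtered buffers, clean rotors and inserts, and 0.02% sodium azide.

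The quickest test is SDS-PAGE of a little rotor material beside a frozen aliquot of the starting protein. Record any final spectra and the proton and carbon T2 first, then sample both liquid and solid, solubilise thoroughly and use a Tris-tricine gel to catch small fragments. Lower bands indicate cleavage. A weaker main band alone is ambiguous, since aggregates may not enter the gel. If the gel looks unchanged, use intact mass spectrometry to check for small truncations. Confirm by microscopy that droplets persist, since dissolution also sharpens lines.

If those checks pass, compare with a fresh sample, dividing each INEPT area per unit protein by exp(−tH/T2H − tC/T2C), where tH and tC are the total proton and carbon transfer delays. If the gap closes, faster motion explains it. Fit CP and INEPT separately, since INEPT can keep rising after CP plateaus.

If the protein is cleaved, don't treat the late CP growth as ageing of the full length protein, because fragments can aggregate quite differently. Earlier spectra, from before the sharp peaks appeared, may still be usable. Next time, keep a parallel tube at the same temperature and freeze a gel sample at every time point.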